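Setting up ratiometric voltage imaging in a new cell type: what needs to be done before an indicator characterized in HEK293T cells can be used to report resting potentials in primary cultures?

The main job is to recalibrate the indicator in the primary cells, on the microscope you will use. Trafficking, autofluorescence and intracellular pH differ between cell types, so the HEK293T curve may give the wrong millivolt values even when the sensor works well.

- Establish modest expression with clear membrane localization, since internal sensor adds signal without reporting voltage. Lentivirus suits many primary cultures, while electroporation is useful for short-lived ones. Allow about two to four days, or longer for neurons.
- Image untransduced cells at both wavelengths. Aim for sensor signals at least five times autofluorescence, and subtract background from each channel before dividing.
- Check localization in both channels. With 480/400 nm GFP sensors such as rEstus, internal spots can be dark at 480 nm yet bright at 400 nm, making whole cells read variably too depolarized. Subtracting autofluorescence cannot remove this sensor signal. Trace a thin membrane band at 480 nm, drop stretches touching spots, and use those pixels in both channels, including for calibration.
- Fix the illumination, exposures, temperature, buffer and outlining method. Check that repeated imaging leaves the ratio stable, and record a reference slide each session.
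- Image about ten cells under voltage clamp, stepping from −100 to +40 mV in 20 mV increments, and fit ratio against voltage. Perforated patch best preserves the cytoplasm. Use isolated cells, because coupled ones clamp poorly, and correct for the liquid junction potential.
- Validate the curve in separate cells from at least three preparations. Take the resting image before sealing, then compare it with current clamp, bearing in mind that seal leak can depolarize small cells. Patch some untransduced cells too, to check that expression has not changed the resting potential.

If patching is impractical, use a few micromolar gramicidin and vary external sodium plus potassium by substituting NMDG. This gives an approximate calibration because it depends on assumed internal concentrations. A potassium series with valinomycin is another option when potassium permeability dominates. If you only need the direction of an acute change, a high-potassium positive control may be enough.

Convert the scatter between cells clamped at the same voltage into millivolts, as this tells you whether to report individual cells or only population means. Recheck the calibration under any treatment likely to alter pH or trafficking.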